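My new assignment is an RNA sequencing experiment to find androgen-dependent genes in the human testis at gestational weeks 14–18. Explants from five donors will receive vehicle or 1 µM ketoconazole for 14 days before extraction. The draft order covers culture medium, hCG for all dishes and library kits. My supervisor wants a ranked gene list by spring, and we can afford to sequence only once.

That ranking depends on the two groups really differing in androgen. With hCG in every dish, stimulation could offset ketoconazole's partial block, and I might sequence tissue that was never deficient. I would then mistake a short gene list for insensitivity.

I will therefore keep hCG and LH out of our serum-containing base medium and reserve 1 IU/mL hCG for separate fragments that test responsiveness. Second-trimester controls secrete enough testosterone without it.

Both sequencing groups get 0.1% DMSO. I will collect all medium every 48 hours, pool it by fragment, and measure testosterone and androstenedione by LC-MS/MS before making libraries. Percentage suppression is 100 × (1 − treated/same-donor vehicle mean), tested with donors paired. A testosterone fall of about a third would be reasonable at this age.

The evidence for masking is thin and laboratories disagree, so I will check on spare fragments by running both treatments with and without hCG. Sequencing waits until suppression is confirmed. Even then, unchanged genes may simply need a deeper deficiency, and promising hits need checking with 1 µM flutamide.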